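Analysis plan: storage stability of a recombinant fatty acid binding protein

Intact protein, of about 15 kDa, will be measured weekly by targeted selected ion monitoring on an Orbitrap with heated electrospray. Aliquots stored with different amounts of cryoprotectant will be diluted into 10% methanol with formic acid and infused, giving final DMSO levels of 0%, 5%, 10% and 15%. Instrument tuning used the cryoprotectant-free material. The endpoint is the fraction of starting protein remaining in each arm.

Isolation windows will be established separately for each DMSO level. A shared window could miss much of the signal, because 5–15% DMSO can reduce the charge of acid-unfolded proteins, by around two to three at the upper end. Its high boiling point will not be taken as grounds for expecting higher charge. For provisional settings at 10% and 15%, the tuning average will be multiplied by 0.85–0.9.

Because reports conflict and the estimate comes from another instrument type, fresh protein will first be scanned across its full envelope in all four solvents, with source settings locked. Mean charge will be reported as Σ(zI)/ΣI, where I is the intensity of state z. Each arm will use its four contiguous states of greatest combined intensity, located at m/z = M/z + 1.007 for average mass M. These must include the strongest peak, and a one-charge displacement must not improve the total.

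Weekly signals will be quantified against solvent-matched standards. Lines will be flushed between arms, and the 0% standard will be repeated to reveal carryover.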